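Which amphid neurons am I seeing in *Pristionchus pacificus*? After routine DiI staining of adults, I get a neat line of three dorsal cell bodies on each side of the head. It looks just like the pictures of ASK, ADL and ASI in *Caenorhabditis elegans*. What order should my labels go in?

From the front, they are most likely ADF, ASK and ADL. The resemblance misleads because dye uptake differs between homologs: ASI is unstained here, and the putative ADF makes up the number.

Confirm ADL first. Its axon alone bypasses the amphid commissure, entering the nerve ring laterally before branching dorsally and ventrally. It is also the only one of the three that fills with DiO. Count forward from it. The first cell in the line should have two cilia on a swollen base, the main evidence for its tentative name.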